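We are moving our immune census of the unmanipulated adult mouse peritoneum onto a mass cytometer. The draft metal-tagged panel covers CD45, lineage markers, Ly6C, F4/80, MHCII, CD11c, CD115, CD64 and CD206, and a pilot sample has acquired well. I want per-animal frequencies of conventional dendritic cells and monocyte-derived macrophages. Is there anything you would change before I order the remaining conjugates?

Order a metal-tagged RELMα antibody and apply it after fixation and permeabilization. Changing the detector leaves the biology intact: F4/80-low MHCII+ cells coexpressing CD115 and CD11c comprise two apparent lineages. CD115 therefore overcalls macrophages, CD64 does not discriminate here, and CD206 leaves overlap.

Within that coexpressing gate, score RELMα+ events as macrophages and RELMα− events as dendritic cells, animal by animal. Set the boundary with a sample lacking only that antibody. The dendritic identity is inferred from limited evidence, so check your conjugate against CD115+ CD11c− macrophages as positives and monocytes as negatives.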